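A crystallographer who adds only zinc to an enzyme naturally expects zinc in the crystal. Manganese, probably from the bacteria that made the protein, can be there instead. With zinc written into the model, the fit still looks good, because the metal's estimated occupancy or mobility compensates.

A plant virologist counting founder genomes with red and green reporters may likewise stipulate a fifty-fifty mix. If the mix is skewed, fewer cells show both colours, and the calculation blames a shortage of founders. Each analysis accommodates a false input by bending an output.

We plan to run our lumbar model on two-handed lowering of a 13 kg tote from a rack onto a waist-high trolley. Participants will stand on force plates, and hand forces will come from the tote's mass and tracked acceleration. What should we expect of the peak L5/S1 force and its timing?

This plan also stipulates something unmeasured, so its outputs will bear any error. Full hand support is our zinc or fifty-fifty mix, and it is false whenever the rack or trolley shares the weight. We risk overstating the demand of setting down.

Expect unreliable loads in the first and last quarters of handling, with peaks possibly up to about 25% high and nearer pickup or placement than they should be. Experience elsewhere is mixed, so verify this locally.

1. Split handling into quarters, and extract early and late peaks separately.
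2. Confirm that the maximum vertical pelvis residual is below 5% of peak net external force. A whole-phase average can mask spikes.
3. Where peak size or timing matters, repeat with six-axis handle load cells, applying their forces in place of the tote's mass.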